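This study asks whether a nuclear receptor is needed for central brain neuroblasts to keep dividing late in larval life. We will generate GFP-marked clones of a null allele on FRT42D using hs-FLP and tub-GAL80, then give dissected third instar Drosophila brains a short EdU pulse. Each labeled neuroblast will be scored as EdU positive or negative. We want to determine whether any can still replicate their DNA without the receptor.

Every clone will be genotyped before its EdU signal is viewed. We will require loss of a GAL4-independent marker located distal to FRT42D on the GAL80 arm. Neuroblasts can turn off intact tub-GAL80 and transmit that state, so a green, replicating cell might simply be a heterozygote. We will analyze all confirmed mutants, whatever their EdU status, and tabulate the rejected clones.

Because silencing varies greatly among insertions, we will measure it in our own cross, using one GAL4 copy throughout. Unshocked siblings of equal age will be reared on identical food at the same temperature. Their mean number of central brain neuroblast clones per lobe, counting empty lobes, divided by the induced mean gives the approximate false fraction f. Shocked larvae without FLP will show how much labeling occurs without the recombinase.

Should the marker fail, we will present the raw EdU frequency alongside (observed − f × control)/(1 − f), bootstrapped over brains. This sensitivity analysis assumes normal heterozygotes and unchanged background after induction. Any claim of replication without the receptor will require verified mutant clones.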